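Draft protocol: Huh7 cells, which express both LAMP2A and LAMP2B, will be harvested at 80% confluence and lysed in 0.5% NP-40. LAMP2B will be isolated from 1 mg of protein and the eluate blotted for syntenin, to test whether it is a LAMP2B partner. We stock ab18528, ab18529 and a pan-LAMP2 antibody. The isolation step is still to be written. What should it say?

Comments: The missing step has to separate two nearly identical proteins. Wherever that separation is incomplete, a strong partner of the unwanted protein can pass for a weak partner of the wanted one. Should syntenin travel with LAMP2A, any LAMP2A on your beads would make it look like a LAMP2B hit.

The natural choice, anti-LAMP2B ab18529, can bring down substantial LAMP2A, probably because it cross-reacts. LAMP2A associates with CD63 and Alix, and whether it would carry syntenin in your cells needs testing. I suggest this sequence, although it isn't a validated protocol.

1. Precipitate equal portions with ab18529, anti-LAMP2A ab18528, pan-LAMP2 and matched IgG, washing in 0.15% NP-40.
2. Probe all eluates with both isoform antibodies, and for syntenin, CD63 and Alix.
3. If the ab18529 eluate contains LAMP2A, repeat in cells lacking only LAMP2A, made by targeting exon 9A. Verify LAMP2B and syntenin in the input.
4. Call syntenin a LAMP2B partner only if its band survives removal of LAMP2A and is lost on removal of LAMP2B.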